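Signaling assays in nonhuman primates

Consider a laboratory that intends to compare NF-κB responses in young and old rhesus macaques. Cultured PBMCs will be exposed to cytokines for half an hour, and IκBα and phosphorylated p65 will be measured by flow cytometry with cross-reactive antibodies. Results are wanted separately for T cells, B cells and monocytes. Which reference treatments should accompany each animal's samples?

Positive controls are assigned by lineage, and the human pattern supplies the starting point. In cultured PBMCs from healthy people, PMA by itself activates NF-κB throughout the T and B cell populations. It stimulates protein kinase C, upstream of IκB kinase, and the customary ionomycin is not required for this readout. Human monocytes, however, fail to respond robustly to that treatment, so a single PMA control leaves their gate unvalidated. They respond strongly to LPS.

Whether macaque cells follow suit needs confirming in one animal. Prepare four 200 μL aliquots containing vehicle, 50 nM PMA, 100 ng/mL ultrapure LPS, or PMA with ionomycin. Incubate for 30 minutes at 37°C, then fix, permeabilize and stain. Within each lineage, look for less IκBα and more phospho-p65 than in vehicle. Verify that PMA leaves virtually no lymphocytes unshifted and that LPS shifts the monocytes, and compare event counts for monocyte loss.

With that confirmed, run the colony's samples using PMA alone as the lymphocyte reference and LPS as the monocyte reference.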